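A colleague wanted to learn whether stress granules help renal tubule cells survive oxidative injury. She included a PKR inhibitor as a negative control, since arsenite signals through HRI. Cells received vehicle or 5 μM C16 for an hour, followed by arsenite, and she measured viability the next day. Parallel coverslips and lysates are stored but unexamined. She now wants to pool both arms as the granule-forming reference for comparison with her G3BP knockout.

Do not pool these arms yet, because the C16 cells may have formed almost no granules. In rat kidney epithelial cells, that pretreatment blocks assembly while arsenite-induced eIF2α phosphorylation stays high. Knowing that arsenite uses HRI therefore does not make C16 inert. Including those cells in the reference could hide a real survival benefit.

C16 shares with actinomycin D the ability to shift HuR and TIA-1 out of the nucleus. These proteins may keep released mRNA soluble, although the evidence is correlative and limited to one line.

She should stain the stored coverslips for HuR and endogenous YB-1, adding unstressed drug and vehicle samples. For each cell, she needs mean nuclear HuR divided by mean cytoplasmic HuR, where a value below vehicle indicates relocation. She should plot YB-1 granule signal against it, calculated as total granule area × (mean granule intensity − surrounding cytoplasmic intensity). The lysates will show whether eIF2α phosphorylation persisted.

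If HuR moved and granules disappeared, vehicle alone is the reference. Genetic depletion would then make a better PKR control.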